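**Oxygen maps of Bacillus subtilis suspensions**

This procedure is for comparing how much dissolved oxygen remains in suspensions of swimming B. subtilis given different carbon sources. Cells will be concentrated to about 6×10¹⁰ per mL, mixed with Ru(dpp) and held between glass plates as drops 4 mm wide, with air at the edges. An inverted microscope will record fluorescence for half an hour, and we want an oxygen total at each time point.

The usual approach converts every pixel and adds them up, but in a crowded drop this can count oxygen that is absent. With E. coli, the centre becomes anoxic, fills with immotile cells and dims, which reads as more oxygen. The dimming may come from scattering by cells settled on the glass or from the greater number of cells in the light path. B. subtilis could behave similarly, so work as follows.

1. **Estimate how far oxygen reaches.** Use L = √(D·c_sat/(k·n)), with oxygen diffusivity D, saturation concentration c_sat in molecules/mL, uptake per cell k and density n in cells/mL. Obtain k for B. subtilis on each carbon source. Expect an oxygen-starved core if the radius exceeds L.

2. **Pair every dye image with bright-field.** This lets you find a dense, motionless patch independently of fluorescence. Oxygen that seems to climb again towards the centre is another warning.

3. **Outline and mask any core in every frame.** This step does most to protect the total. Cores can shrink or disappear, so a fixed outline could discard good pixels. Report the masked area as inferred anoxic.

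4. **Convert and sum the motile shell.** Use c = (I₀/I − 1)/K, where I is the background-subtracted intensity, I₀ its oxygen-free value and K the calibrated quenching constant. Check that oxygen falls to about zero at the core boundary, as it should if the interior is starved.

5. **Test the conversion before using core pixels.** In the same chamber, image sealed, fully deoxygenated dye with settled B. subtilis at core density beside anoxic dye without cells. Neither contains oxygen, so both must read zero after any correction.

Convert drops that stay dilute and uniform in full. For drops with a core, compare carbon sources by their shell totals unless the conversion has passed step 5.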